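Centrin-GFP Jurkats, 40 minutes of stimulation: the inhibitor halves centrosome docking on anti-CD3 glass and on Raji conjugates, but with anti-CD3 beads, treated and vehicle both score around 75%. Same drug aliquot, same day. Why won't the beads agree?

The beads are probably giving you a false negative. Over 40 minutes, Jurkats can wrap or engulf a bead and bring it near the centrosome, so it may look docked even when centrosome movement is impaired. They can't do that with glass or a Raji cell, and I'd trust those two results.

- To test for engulfment, fix with PFA and stain without permeabilizing, using a far-red secondary against the bead antibody. Enclosed beads stay unlabeled. Take stacks with a membrane marker, then rescore only exposed beads with shallow contacts. If the drug effect reappears, you have your explanation.
- A strong bead stimulus might instead let treated cells catch up. Fix at 5, 10 and 20 minutes after a brief synchronizing spin, and try fivefold to tenfold less anti-CD3. An early gap that closes on exposed beads indicates a delay.
- Your cutoff may also count approach as docking. Measure the 3D distance from centrioles to contact membrane, and apply the same threshold, around 1 µm, across all three assays.

Look at your existing images first, since cytoplasmic centrin-GFP may outline a swallowed bead when you raise the contrast. If you need beads, check uptake whatever their size and score only confirmed external ones. If uptake is common, the remaining cells may be unrepresentative, so build the result on glass and Raji conjugates.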